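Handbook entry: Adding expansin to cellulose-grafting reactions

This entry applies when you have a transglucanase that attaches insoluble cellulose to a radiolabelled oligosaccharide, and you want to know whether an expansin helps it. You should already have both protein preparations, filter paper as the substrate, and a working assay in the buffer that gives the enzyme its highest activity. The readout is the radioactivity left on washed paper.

The working buffer was chosen for the enzyme alone, and expansin's benefit can disappear at that very pH. For hetero-trans-β-glucanase (HTG) with EXLX1, expect little stimulation at the optimum of 5.5, most at 4.5 and some at 6–6.8. Evidence is limited to this pair, unpurified and in vitro, so scan your own.

1. Run triplicates with and without expansin on both sides of the optimum, including physiological pH, because one value can miss the effect. For HTG, use 4.5, 5.5, 6.0 and 6.8.
2. Measure pH in scaled-up mock mixtures, since storage buffers shift it.
3. Include untreated and 6 M NaOH-pretreated paper, because pretreatment greatly raises HTG activity.
4. Establish linear incorporation at every pH, so that counts represent rates.
5. Stop with formic acid and wash with alkali to remove noncovalently bound label.
6. Subtract inactivated-enzyme blanks and report each pH's rate ratio and difference, since small baselines inflate ratios.
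7. Check specificity at a responsive pH. Stimulation should rise with dose, require enzyme, survive excess albumin and disappear with soluble substrate.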